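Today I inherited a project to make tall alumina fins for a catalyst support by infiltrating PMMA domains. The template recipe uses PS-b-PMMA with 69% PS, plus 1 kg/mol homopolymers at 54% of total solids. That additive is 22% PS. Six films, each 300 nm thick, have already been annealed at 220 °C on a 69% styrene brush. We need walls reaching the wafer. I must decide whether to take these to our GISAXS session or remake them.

I need the morphology first. Total PS is 0.46 × 0.69 + 0.54 × 0.22, or about 0.44, so I expect lamellae. The loading should order well, though an additive this rich in PMMA leaves little margin before disorder.

I am tempted to remake them on 57% styrene, but that value belongs to neat lamellae. My films are about 42% short PMMA chains, which probably seek the wafer because their ends favor a wall. Flat lamellae with PS on the brush would deny all of them access, and the brush's preference is unlikely to compensate. Upright lamellae accommodate both homopolymers. I therefore expect mostly upright walls through the full thickness, and I will keep the films. A cylinder-forming blend would probably lie down on these same wafers.

I will bring lower-loading samples to establish the primary peak q*, then look for in-plane orders at q*, 2q* and 3q* with no ring. I will also cleave one film before infiltration, since the beamstop can conceal flat lamellae. The precedent is slim and mixed orientations are possible, so that image decides it.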